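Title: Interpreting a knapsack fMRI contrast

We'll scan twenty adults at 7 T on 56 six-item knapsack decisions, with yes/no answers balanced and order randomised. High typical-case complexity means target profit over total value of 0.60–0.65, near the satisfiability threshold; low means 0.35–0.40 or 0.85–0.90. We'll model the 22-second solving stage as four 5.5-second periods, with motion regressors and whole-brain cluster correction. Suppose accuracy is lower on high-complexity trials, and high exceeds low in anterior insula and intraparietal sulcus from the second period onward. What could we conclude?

The natural reading is that instances near the satisfiability threshold are harder and recruit anterior insula and intraparietal sulcus more strongly as solving proceeds.

Could those regions be an accident of how complexity was defined? That would be a serious worry if the split were chosen after seeing the data, or failed to track difficulty. Here it is fixed beforehand from the structure of the problem, and lower accuracy independently confirms that the high trials are harder. The low condition also brackets the high one, so a response that simply rises with the profit ratio would largely cancel, while item number and yes/no answers are balanced. Another difficulty measure might shift the cluster boundaries, but it would ask a somewhat different question and would not undo this contrast.

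The straightforward conclusion holds. Higher typical-case complexity reduces accuracy and is associated with greater BOLD activity in anterior insula and intraparietal sulcus, detectable from the period spanning 5.5–11 seconds onward. This is consistent with those regions responding to the sustained computational demand of the problem.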